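A fly geneticist would naturally assume that a disabled toxin does nothing. Neurons are silenced with tetanus toxin, and an inactive version supplies the control. Yet larvae expressing that version can be less attracted to pheromone than larvae expressing neither, possibly through indirect toxicity. Measured against them, the total deficit looks too small.

Pharmacologists place similar trust in solvents. Poorly soluble anti-infectives are often injected in DMSO and polyethylene glycol, a mixture that can itself lower bacterial counts and inflammation in mice. The vehicle group is already partly treated, and the drug's benefit shrinks. In both fields, the control has travelled some way towards the experimental group.

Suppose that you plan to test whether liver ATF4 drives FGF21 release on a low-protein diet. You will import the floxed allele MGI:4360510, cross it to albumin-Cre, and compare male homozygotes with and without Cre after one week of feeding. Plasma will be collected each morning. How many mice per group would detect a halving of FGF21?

That calculation presumes a full response in controls whose gene has already been rebuilt. As with the toxin and solvent, any activity of the preparation comes off the measured effect. Here the preparation is the loxP insertion, the treatment is Cre, and the missing reference is a wild type. A damaging insertion would make ATF4 seem unimportant, however many mice you used.

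MGI:4360510 has indeed been found to be a null without Cre, because its cassette disrupts the first splice donor. Protein loss is documented in sensory ganglia, and probably extends to liver. Postpone the power calculation, request DNA and tissue, and sequence the junctions. Compare liver ATF4 in Cre-negative homozygotes and wild-type littermates under an inducing stress. An extra control group helps the fly geneticist, but cannot make a body-wide defect liver-specific. Unless this stock induces ATF4 normally, choose another validated allele or liver-targeted knockdown, and size the groups for that.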